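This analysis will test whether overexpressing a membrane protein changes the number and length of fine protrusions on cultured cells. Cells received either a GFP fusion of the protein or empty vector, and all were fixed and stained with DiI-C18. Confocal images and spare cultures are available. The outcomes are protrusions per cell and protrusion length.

DiI can fill thin induced tubules poorly, so identical staining may selectively lower counts and lengths in overexpressing cells. We will therefore trace GFP, adding controls that express a GFP-tagged surface membrane protein that induces no tubules. If a shared stain is required, we will pair red tags with NBD-C6-sphingomyelin, which reaches tips better. Because staining evidence covers only one protein, any dye will be checked against the tag.

Fixation itself can remove or shorten protrusions. We will compare tag-channel counts and lengths before and after fixation in both groups, and measure live if either falls.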